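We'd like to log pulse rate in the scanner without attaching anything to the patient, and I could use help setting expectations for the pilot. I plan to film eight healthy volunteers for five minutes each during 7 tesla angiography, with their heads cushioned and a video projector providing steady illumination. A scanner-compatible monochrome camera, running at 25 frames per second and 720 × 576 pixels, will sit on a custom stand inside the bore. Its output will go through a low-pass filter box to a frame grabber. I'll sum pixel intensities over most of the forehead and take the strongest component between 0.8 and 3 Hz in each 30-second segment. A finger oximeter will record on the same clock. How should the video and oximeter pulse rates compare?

Let's start with what video pulse measurement was built on: exposed, perfused skin, held fairly still under steady light. Each beat changes the reflected intensity by a fraction of a percent. We have bare forehead, a cushioned head and steady illumination, and the magnetic field does not remove that optical change. A monochrome camera loses the colour comparisons used to reject motion, but it still sees haemoglobin absorption. Summing many thousands of pixels recovers the small signal, provided the image is well exposed and automatic gain is off.

Next we add the scanner. Could vibration or radio-frequency pickup bury the pulse? To win our peak search, either must change the summed forehead brightness more than the pulse does, within 0.8 to 3 Hz. Gradient vibration is mostly at far higher frequencies and is averaged over each exposure and across the region, while the compatible camera and filter box address pickup. Aliasing or slow sequence repetition could leave a line in our band, but with rapid, steady angiographic pulsing I would expect this to be occasional. A short recording of a phantom during the same sequence would reveal it.

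We also assume that the fundamental lies inside our band. The lower limit is 48 beats per minute, so a very fit volunteer lying still could fall below it, and we might select the second harmonic. Most healthy adults will be comfortably above that, and the oximeter will identify any exception.

We should therefore expect the two rates to agree in most segments, roughly within 2 to 3 beats per minute, given that a 30-second window has frequency bins 2 beats per minute apart. We should average the oximeter over the same windows, which also makes the forehead-to-finger delay negligible. A few larger misses are likely around movement, dim lighting or very slow pulses, but the pilot should track average pulse rate well.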